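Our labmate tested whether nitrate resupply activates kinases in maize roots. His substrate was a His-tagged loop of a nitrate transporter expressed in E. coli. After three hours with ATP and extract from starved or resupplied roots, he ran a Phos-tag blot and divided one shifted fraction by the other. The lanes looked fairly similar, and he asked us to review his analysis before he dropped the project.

He should measure the starting shift before deciding. His ratio assumes that the loop began unphosphorylated, but the bacterial host can add phosphate to proteins that are not themselves kinases. Any such background enters both numerator and denominator, pulling the ratio toward one. It may also fill the sites that respond to nitrate. The evidence is too limited to predict its size in his batch.

We recommend comparing untreated and phosphatase-treated loop. If treatment removes a slow Phos-tag band that is absent from an ordinary gel, he should incubate the batch with untagged alkaline phosphatase until that band stops declining, assuming no priming phosphate is required. Nickel repurification then removes the phosphatase, which would otherwise undo the kinases' work. He should dialyze into assay buffer without phosphate or EDTA and see how much shift survives.

The rerun needs a no-extract control and complete reactions stopped immediately. For each extract, he should subtract the time-zero value of slow/(slow + fast) from the final value. Comparing those gains will tell him whether resupply changes net phosphorylation.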